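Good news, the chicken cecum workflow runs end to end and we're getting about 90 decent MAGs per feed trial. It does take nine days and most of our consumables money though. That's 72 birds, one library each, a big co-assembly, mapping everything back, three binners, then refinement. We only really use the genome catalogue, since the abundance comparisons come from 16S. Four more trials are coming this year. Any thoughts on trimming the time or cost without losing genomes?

I would stop making 72 libraries. Since you only need the catalogue, pool the extracted DNA into about twelve libraries of six birds each, keeping total sequencing the same at first. That removes over 80% of the library preps and leaves twelve mapping jobs, usually enough for differential coverage binning. It may even help rarer genomes bin, since coverage-based binners can struggle with the noisy, near-zero depths of many shallow libraries. Use your 16S results to pool birds with similar communities, in equal DNA amounts, so that the pools differ from one another, and keep each pool's coverage separate for binning. Keep the individual extracts in case you later want per-bird gene or strain data.

Fewer, deeper libraries don't always bin better, so test this first, which you can do without buying anything. Merge the existing BAMs into the proposed pools, trying about twenty as well as twelve, rebin, and count how many of your 90 MAGs return at 95% ANI and similar quality. Then subsample the reads to 75% and 50% and reassemble to see whether you can also buy less sequence. Rare genomes will go first, so be more cautious about cutting depth than library number.

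Pooling alone won't speed up the co-assembly, because the read total is unchanged. Check the logs to see where the nine days go. If assembly dominates, remove chicken reads first and try MEGAHIT on three or four groups in parallel, checking for loss of rare genomes. If binning dominates, drop each binner in turn from the refinement step and see what you lose. MetaBAT2 plus SemiBin2 is a reasonable pair to try.

The bigger saving over four trials may come from building one cumulative catalogue, as many species will recur. Map each new trial against it, concentrate assembly on pools with plenty of unexplained reads, and dereplicate with dRep. Assemble all the reads from those pools, since filtering out mapped reads can leave holes in related genomes. If the 16S shows few new taxa, a handful of selected birds may be enough for that trial. Individual birds are also the better choice when strain mixing spoils an important genome, or when a rare target is abundant in just one or two.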